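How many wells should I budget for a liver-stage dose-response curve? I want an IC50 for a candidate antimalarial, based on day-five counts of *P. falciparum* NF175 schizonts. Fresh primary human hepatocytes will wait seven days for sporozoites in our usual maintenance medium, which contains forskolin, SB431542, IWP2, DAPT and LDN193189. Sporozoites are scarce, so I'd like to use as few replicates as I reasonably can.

Change the medium before fixing the replicates, because sparse counts make an IC50 noisy. In human hepatocytes infected after about a week, that cocktail gives poor falciparum schizont numbers and size, even though three of its components are beneficial singly. Use serum-free Williams' E with B27 and just one compound. Since you are counting, choose either 10 µM SB431542 or 5 µM DAPT. IWP2 is the choice for size and maturation, but brings no clear gain in counts. Run drug-free wells in the new medium, then set your replicate number from their mean and spread.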